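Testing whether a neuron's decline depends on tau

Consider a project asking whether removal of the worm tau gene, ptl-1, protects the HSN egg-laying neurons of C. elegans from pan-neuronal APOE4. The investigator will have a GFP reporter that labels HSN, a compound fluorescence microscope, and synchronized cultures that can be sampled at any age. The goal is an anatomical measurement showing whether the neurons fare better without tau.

The most consequential choice is what to measure. Cell body size and brightness are convenient, but deleting ptl-1 alone makes the soma look larger and dimmer without increasing internal hatching, or bagging. Examine instead the proximal axon, between soma and vulva.

Kinks and hooks here are easily dismissed as guidance errors. Yet nearly all axons project properly overall at L4, any excess is slight on adult day 1, and by day 3 abnormal paths are nearly three times as common with APOE4 as in controls. Deleting ptl-1 partly suppresses both these shapes and bagging.

Prepare control, deletion-only, APOE4 and combined strains. Sterilize every imaging group as a precaution against distortion by internal larvae; FUdR from mid-to-late L4 works. On adult day 3, image about 80–100 worms per genotype, using only those lying strictly on their sides.

Score blind to genotype. A normal axon has either two segments meeting at a right angle or one running ventrally. An extra turn of about 90°, an atypical stretch at about 45°, or an anterior hook is abnormal even if the axon is continuous. Compare abnormal fractions by chi-squared test, with path length as support.

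Record blebbing, beading, and missing processes or cells separately. These also appear by day 3 and track bagging, although informal observation suggests they are not always evident. Since APOE4 and the deletion each dim the reporter, confirm apparent loss independently of GFP, trying differential interference contrast first.

Finally, score bagging in unsterilized animals of all four genotypes and check both anatomical scores against it. Axon path tracks bagging across populations, but is not established as a predictor for individuals. Describe bent axons as an age-related shape change, since they do not demonstrate cell death. Accept a score as evidence of functional rescue only if it orders all four strains as bagging does.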